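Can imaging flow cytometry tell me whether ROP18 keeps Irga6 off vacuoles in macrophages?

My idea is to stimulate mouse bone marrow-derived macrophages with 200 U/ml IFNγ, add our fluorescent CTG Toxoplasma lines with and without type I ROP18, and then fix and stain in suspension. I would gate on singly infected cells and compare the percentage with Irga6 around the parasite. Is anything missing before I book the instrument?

You need a weakly stimulated arm. In mouse embryonic fibroblasts, 200 U/ml hides the Irga6 decrease produced by ROP18 in CTG, which shows up only beneath about 3 U/ml. Whether macrophages behave likewise remains open, so borrow the fibroblast conditions as a starting point.

Titrate IFNγ to 0.3 U/ml and centre the analysis there, with 200 U/ml samples in the same run. At each dose, compare active ROP18 against both ROP18-D394A and empty vector in CTG. Confirm that the cytometer resolves Irga6 around control parasites at 0.3 U/ml, and step upward only if that signal is too faint.

Next, draw a mask around each vacuole and extract its Irga6 intensity. Forty or so well-focused vacuoles per sample is workable. Show these values with your percentage, because events can dim considerably without leaving a positive gate.

A difference confined to the low doses would demonstrate masking in your macrophages, while none at any dose would speak only for these lines, cells and target. Book enough time for the whole series, with low-dose intensity as your primary endpoint.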